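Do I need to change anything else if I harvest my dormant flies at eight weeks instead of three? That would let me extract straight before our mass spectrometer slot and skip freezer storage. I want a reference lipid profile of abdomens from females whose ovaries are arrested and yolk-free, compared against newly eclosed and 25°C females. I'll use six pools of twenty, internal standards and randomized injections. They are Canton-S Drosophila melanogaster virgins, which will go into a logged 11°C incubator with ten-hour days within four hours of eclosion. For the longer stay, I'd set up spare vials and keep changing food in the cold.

The reference profile is defined by a physiological state, arrested ovaries without yolk, so I need that state to last as long as the flies do. Transfer within four hours of eclosion to 11°C and short days is a sound way to induce it. The incubator log will reveal warm excursions, changing food in the cold avoids repeated warming, and spare vials cover deaths. Internal standards and randomized injections deal with analytical variation.

None of those ensures that arrest persists. Reproductive dormancy in Drosophila melanogaster is shallow, and females can gradually resume yolk deposition even while cold, short-day conditions continue. Three weeks is a conventional time to find them arrested. By eight, there is a real risk that an appreciable fraction of Canton-S females will have become vitellogenic, although I can't say how many in this incubator.

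That would bear directly on the measurement. Yolky oocytes accumulate triglyceride and phospholipid, and they sit inside the abdomens being extracted. A few escaped females in each pool of twenty could shift the profile toward that of the 25°C group, while all six pools still agreed nicely. Five more weeks of ageing and drawing on reserves could also change the lipids of females that remained arrested, so selecting those would not necessarily recreate the three-week sample.

Against this, the gain is avoiding freezer storage, which is a modest hazard for most lipids in snap-frozen tissue at minus 80°C. And because the flies have yet to go into the incubator, fresh extraction doesn't require a longer stay at all. The start date can move instead.

I would keep the three-week treatment and begin it five weeks later, so that harvest falls just before the instrument slot. At harvest, I would dissect some spare females drawn from across the vials. If they are yolk-free, I would pool the intact abdomens as planned. If yolk appears, I would stage each female and pool only arrested ones, retaining their ovaries and handling the comparison groups the same way.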